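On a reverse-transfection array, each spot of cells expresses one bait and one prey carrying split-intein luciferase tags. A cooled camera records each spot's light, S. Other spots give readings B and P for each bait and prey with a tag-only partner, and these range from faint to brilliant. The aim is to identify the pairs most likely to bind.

The wide spread in B and P makes background's dependence on expression decisive. Ideal random collisions give background proportional to BP, but cellular readouts can rise more slowly, so write background as k(BP)^β. Dividing by BP leaves k(BP)^(β−1), which favors faint constructs whenever β is below one.

Taking logarithms gives log background = α + β·log(BP), where α = log k. Therefore, spot dozens of presumed non-binding pairs spanning the same BP range on the same array, and fit this line to them alone. Rank candidates by log S − α − β·log(BP), their excess over expected background.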